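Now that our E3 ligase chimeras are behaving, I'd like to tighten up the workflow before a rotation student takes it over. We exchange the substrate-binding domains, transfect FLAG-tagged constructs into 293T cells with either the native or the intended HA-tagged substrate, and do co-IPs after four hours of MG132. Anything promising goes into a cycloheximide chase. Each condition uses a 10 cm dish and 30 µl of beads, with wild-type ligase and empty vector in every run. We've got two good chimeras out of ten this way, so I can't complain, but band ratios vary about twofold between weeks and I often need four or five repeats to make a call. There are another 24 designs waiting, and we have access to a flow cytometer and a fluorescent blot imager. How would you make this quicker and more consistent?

I'd screen by flow cytometry for degradation and save co-IPs and chases for the winners. That measures the outcome you want, with an internal control in every cell.

- Build a reporter for each substrate, expressing a GFP fusion and mCherry from one transcript using an IRES or P2A. Stable pools take two to three weeks but remove much of the transfection noise.
- Validate with your two good chimeras, a failed one and wild-type ligase on its native substrate. Move GFP to the other terminus if these misbehave.
- Transfect all 24 designs into both lines in triplicate 96-well format, using about 100 ng DNA per well including a BFP marker. Read at 24 to 48 hours without MG132.
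- Compare median GFP/mCherry ratios within a fixed BFP gate, normalised to empty vector. Include wild type, a good chimera and a catalytically dead version on each plate, and run three independent days.
- Confirm hits by MG132 rescue, then a chase with the HA substrate.

For the remaining co-IPs, image FLAG and HA together in two colours, divide recovered HA by recovered FLAG, and normalise to a reference chimera on each blot. Six-well plates with 10 to 15 µl of beads usually suffice, and this is also your fallback screen if GFP disrupts degradation.

Give the student one batch of plasmids, frozen low-passage cells, single-use MG132 aliquots and a saved gating template.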